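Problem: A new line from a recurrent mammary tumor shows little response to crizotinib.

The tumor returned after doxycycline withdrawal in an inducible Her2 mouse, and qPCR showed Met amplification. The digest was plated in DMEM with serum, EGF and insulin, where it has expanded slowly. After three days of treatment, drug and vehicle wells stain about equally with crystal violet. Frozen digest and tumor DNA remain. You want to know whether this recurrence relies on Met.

The usual approach is to divide the drug signal by the vehicle signal and call the line resistant, but that fails if the vehicle cells hardly divided. Met-amplified cells can still need the receptor's ligand, hepatocyte growth factor (HGF). Stroma can provide it in the mouse, and serum, EGF and insulin may not replace it. The inhibitor then has little growth to block.

1. Restart from the digest, because non-amplified cells may have overtaken your culture. Use DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, without doxycycline.

2. Most importantly, include 250 ng/mL recombinant HGF from the first plating. Maintain a smaller dish without it.

3. Measure Met copy number by qPCR in the tumor and early passages, normalized to a reference gene and normal tissue. A drop suggests overgrowth or amplicon loss.

4. Bank cells, then find the lowest HGF dose that maintains growth and amplification. The starting dose is not a proven optimum.

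5. Grow this line and a non-amplified control for three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib. Calculate doublings as log2(final count/starting count). Compare drug with vehicle at matching HGF levels, and make no resistance call where vehicle cells failed to grow.

6. Confirm that HGF raises phospho-Met and crizotinib lowers it.

A ligand-dependent line should grow well only with HGF and lose that gain under drug. A Met-independent line should grow similarly throughout. Drug-sensitive growth without HGF suggests constitutive or autocrine signaling. Such lines need no supplement, which could weaken their drug response.

The evidence for HGF dependence is thin and results differ between labs. Derivation in HGF may also favor dependence, so check your own tumor by comparing the supplemented and unsupplemented cultures.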